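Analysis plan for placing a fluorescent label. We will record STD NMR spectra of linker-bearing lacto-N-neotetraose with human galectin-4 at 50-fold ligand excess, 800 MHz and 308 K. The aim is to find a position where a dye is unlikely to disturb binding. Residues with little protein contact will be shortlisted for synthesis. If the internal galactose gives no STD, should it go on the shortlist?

Absent STD will not qualify a site. Galectin-4 broadens this internal galactose so severely that its STD is unmeasurable, and percentages would falsely present that as evidence of no contact.

We will overlay unfiltered 1D proton spectra of the ligand alone and at 50:1, matching buffer, temperature and field. Marked selective broadening will disqualify the whole percentage map. Our working substitute will mark selectively broadened protons as probably involved and separately mark clear STD. That reading suggests, without proving, that both galactoses participate, so we will keep both off the shortlist.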